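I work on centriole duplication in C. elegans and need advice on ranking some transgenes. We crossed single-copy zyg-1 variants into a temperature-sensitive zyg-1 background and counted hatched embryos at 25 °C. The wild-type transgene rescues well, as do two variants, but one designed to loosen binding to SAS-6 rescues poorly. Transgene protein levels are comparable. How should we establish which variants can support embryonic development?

Cross every transgene into a balanced zyg-1 deletion and count hatching at 25 °C from mothers homozygous for the deletion, confirming that endogenous protein is gone. If those animals are sterile, selectively deplete the endogenous product instead.

Your temperature-sensitive ZYG-1 may still hold SAS-6 when warm. A loose binder would lose that contest despite comparable expression, and look worse at 25 °C than it really is. Include the good rescuers, because ZYG-1 dimerizes and mixed dimers might disguise defects. These effects have not appeared consistently across systems, so check whether your ranking changes between backgrounds.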